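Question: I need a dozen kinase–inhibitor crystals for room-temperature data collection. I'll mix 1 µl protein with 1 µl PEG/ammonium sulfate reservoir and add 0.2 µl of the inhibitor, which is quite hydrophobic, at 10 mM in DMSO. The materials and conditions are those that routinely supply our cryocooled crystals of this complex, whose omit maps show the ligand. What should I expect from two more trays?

Best answer: Sending a poorly water-soluble compound into a mostly aqueous mixture always gives me pause, since the diluted solvent may no longer hold it. With some inhibitors, a DMSO stock leaves so much precipitate in a PEG/salt drop that crystals never appear, and a vehicle of Cremophor EL, ethanol and PEG 400 can rescue them.

For that to be your problem, though, this compound would have to come out heavily enough to stop growth under these particular conditions. Those very conditions already supply crystals with the ligand bound, and collecting data at room temperature changes nothing about how they grow.

Expect crystals of the complex at about your normal yield, with the usual variation between drops. Set up both trays with your DMSO stock, and harvest on your normal schedule.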